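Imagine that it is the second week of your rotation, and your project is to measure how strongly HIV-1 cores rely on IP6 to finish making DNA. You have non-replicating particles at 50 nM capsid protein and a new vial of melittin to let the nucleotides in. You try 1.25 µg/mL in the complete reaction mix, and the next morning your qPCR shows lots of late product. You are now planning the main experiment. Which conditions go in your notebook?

Choose your melittin dose by titrating it with and without IP6, centering your expectations near 10 µg/mL. Yesterday's good yield cannot make that choice for you.

Why not? You might reason that if nucleotides can get in, IP6 must get out, and the capsid must fail unless you replace it. But below about 2.5 µg/mL, at your particle concentration, cores can finish their DNA with no added IP6, possibly almost as well as with it. The suggested reason is that partly stripped membrane keeps them stable. You would get beautiful amplification curves and underestimate the very requirement you came to measure.

So lay out two rows of tubes. One gets 40 µM IP6 and the other gets none. Along each row, use 1, 2.5, 5, 10 and 20 µg/mL melittin. Keep your particle input fixed, and use 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin and 5–8 µM of each dNTP. Add 1.65 mM total ribonucleotides with equimolar magnesium, which will not erase the need for IP6. Make controls omitting melittin or dNTPs, and give everything 16 hours at 37°C.

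Now measure early and late DNA. For each pair, divide the late count with IP6 by the count without it. If the bottom number is down at the no-dNTP level, say "at least" when you quote the answer. Work where the ratio is high and has stopped climbing, provided the IP6 row still yields well.

What if the row without IP6 keeps making product? Confirm that the signal needs dNTPs, so you know it isn't plasmid, and then increase melittin. A drop in that row alone suggests inadequate membrane disruption.

Finally, the evidence here is slim, and the residual membrane has not been shown directly. Melittin lot, particle concentration and stray lipid may all move the threshold, so find yours.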